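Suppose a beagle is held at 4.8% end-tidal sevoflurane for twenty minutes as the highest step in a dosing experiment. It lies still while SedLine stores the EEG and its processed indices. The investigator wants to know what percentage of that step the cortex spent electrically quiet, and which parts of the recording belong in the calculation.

With S suppressed minutes out of T, suppression is 100 × S / T. SedLine sometimes flags flat EEG as artifact. Deleting F such minutes gives 100 × (S − F) / (T − F), which is smaller whenever some activity remains.

F can also be near zero despite large S, so low artifact cannot exclude heavy suppression. Sparse evidence puts artifact at peak suppression above awake levels for sevoflurane but below for isoflurane and propofol, without explanation.

Therefore, check the waveform, suppression ratio and muscle activity first, counting flat, movement-free stretches with acceptable impedance in both S and T.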